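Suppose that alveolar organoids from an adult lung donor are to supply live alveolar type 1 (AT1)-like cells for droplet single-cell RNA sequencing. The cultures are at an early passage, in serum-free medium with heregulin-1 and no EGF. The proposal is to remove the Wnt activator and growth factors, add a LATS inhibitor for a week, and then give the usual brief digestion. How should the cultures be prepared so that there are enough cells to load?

Withdrawal curbs growth, and with the inhibitor it leaves small, vacuolated organoids. The AT1 marker AGER appears without it. Expand for 10 days, then give the inhibitor for 7 days in complete medium. The organoids keep growing but become compact and mixed, and most recovered cells are transitional between type 2 and type 1. In either medium, digestion may take up to 30 minutes, so inspect it as it proceeds. Keep the factors in, and set the number of domes from a pilot count of live AGER-positive single cells.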